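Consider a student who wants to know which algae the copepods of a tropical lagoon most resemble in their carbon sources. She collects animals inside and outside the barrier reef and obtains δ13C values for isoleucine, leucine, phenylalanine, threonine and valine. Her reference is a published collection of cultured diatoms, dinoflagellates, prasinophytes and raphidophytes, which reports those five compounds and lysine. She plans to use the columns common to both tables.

Reducing a panel causes trouble when the omitted amino acid carries the difference between two sources. Among these algae, that happens when isoleucine is missing, which leaves diatoms and prasinophytes overlapping. The student has measured isoleucine. She lacks only lysine, which helps but is not needed to separate the four groups, so her plan is sound.

She removes lysine from the reference table and calculates, for every culture and copepod sample:

centred value = δ13C − that sample's mean across the five amino acids.

Because the five results sum to zero, she drops one centred column, which loses no information. She then fits a linear discriminant analysis to the cultures, reports its leave-one-out confusion matrix as usual, and classifies the copepods with all four sources kept distinct. No further measurement is required.

Finally, she inspects how far each sample lies from the culture clusters, since the model must choose a known group even for animals supported by cyanobacteria. Her assignments express resemblance to a source and do not measure its share of the diet.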